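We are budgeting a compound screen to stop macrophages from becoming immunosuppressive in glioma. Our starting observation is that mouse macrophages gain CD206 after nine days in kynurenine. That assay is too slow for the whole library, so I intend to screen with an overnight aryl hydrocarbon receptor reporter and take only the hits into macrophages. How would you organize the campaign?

Hold the screen until you know whether kynurenine must be metabolized to work. Over nine days, macrophages turn it into quinolinate, the likelier driver, so your reporter could discard the useful compounds.

Treat normal and kynureninase-deficient macrophages with vehicle or matched doses of either metabolite. Check that the deficient cultures make less quinolinate, then score CD206. If they respond only to quinolinate, screen against its production or action, validating the proposed NMDA receptor/Foxo1/PPARγ pathway before selecting targets there. If they still respond to kynurenine, your reporter deserves further evaluation.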